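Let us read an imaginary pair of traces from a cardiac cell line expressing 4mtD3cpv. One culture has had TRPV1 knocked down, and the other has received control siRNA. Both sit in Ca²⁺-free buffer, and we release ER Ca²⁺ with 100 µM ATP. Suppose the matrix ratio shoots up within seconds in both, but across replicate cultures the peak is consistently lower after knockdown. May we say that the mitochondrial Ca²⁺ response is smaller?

Yes, we may. The time to doubt this probe is when it stays flat during a small, slow ER leak, where mito-R-GECO1 can show a rise that it does not. Here the stimulus under study is ATP, and both groups give a large transient that the probe plainly detects. That is a job 4mtD3cpv suits, and its ratio helps us compare cultures with different expression levels. So measure each peak from its baseline, compare the replicates as usual, and conclude that knockdown reduces the ATP-evoked matrix Ca²⁺ rise.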